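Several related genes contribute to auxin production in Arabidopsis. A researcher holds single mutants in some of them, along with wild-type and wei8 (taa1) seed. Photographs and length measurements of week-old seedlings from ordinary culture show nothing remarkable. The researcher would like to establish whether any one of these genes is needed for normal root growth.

Question 1. What should be tried before making double mutants, and why?

Sow every genotype on shared agar plates, stratify, and induce germination with light. Hold the plates vertically at about 22°C for three days in darkness and four under constant light. Even wei8 alone then develops the poor gravitropism and meristem degeneration usually associated with wei8 tar2. Horizontal growth understates the defect, giving shorter roots with this schedule and roughly normal lengths with light alone.

Question 2. How are the roots scored?

Photograph them undisturbed, measure their length, and calculate the vertical growth index as downward base-to-tip distance divided by length. Wandering pulls it below one. Use confocal images of propidium iodide-stained tips to record meristem size and the proportion degenerated.

Question 3. When can the outcome be trusted?

Support comes largely from one laboratory's pictures of wei8, so that control must be visibly abnormal beside healthy wild type. If it is not, vary orientation and lighting before accepting any negative. Positives need auxin measurement or rescue to distinguish them from transport or signaling faults.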